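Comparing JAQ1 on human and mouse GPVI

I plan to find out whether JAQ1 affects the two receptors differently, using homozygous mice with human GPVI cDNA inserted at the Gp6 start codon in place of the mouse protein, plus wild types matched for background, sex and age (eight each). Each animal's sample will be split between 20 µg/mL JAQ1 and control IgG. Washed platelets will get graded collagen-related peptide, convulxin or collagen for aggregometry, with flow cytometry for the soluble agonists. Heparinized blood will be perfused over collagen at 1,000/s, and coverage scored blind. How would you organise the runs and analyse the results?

My first thought is whether the knock-in changes platelet count, size, GPVI density or reactivity enough to mimic a different antibody effect. Each animal supplies its own IgG control, though, so baseline differences largely drop out, and graded agonists let me compare the lines at similar levels of activation. It would take a substantial shift in receptor reserve to mislead me. That is unlikely with expression from the native locus, and it should show in the control curves. A blood count and surface staining would document it.

I'd also want to distinguish no effect from no binding, so I'd use spare platelets to check that 20 µg/mL JAQ1 approaches saturation in both lines. Activation through the antibody's Fc tail doesn't worry me, because mouse platelets lack FcγRIIa.

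I'd go ahead, running one knock-in and one matched wild type per session and alternating the order of genotypes and treatments. With only roughly a millilitre of blood per mouse, I'd budget volumes first and use separate bleeds or a second cohort for perfusion if needed. I'd equalise washed platelet counts, fix the antibody pre-incubation time, and run JAQ1 and IgG aliquots side by side, including antibody without agonist. Doses should span threshold to maximum so that either enhancement or inhibition can show. I'd record aggregation maximum and lag, activated αIIbβ3 and P-selectin, and coverage at a fixed perfusion time, averaging fields within each run. For each agonist and readout, I'd fit genotype, antibody, dose and their interactions, with animal as a random effect and session as a block, omitting dose for perfusion. The genotype-by-antibody interaction answers the question, so I'd plot each animal's JAQ1-minus-IgG difference or log EC50 shift and report the difference between lines with its confidence interval. Given comparable occupancy, a clear interaction means JAQ1 affects the two receptors differently.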